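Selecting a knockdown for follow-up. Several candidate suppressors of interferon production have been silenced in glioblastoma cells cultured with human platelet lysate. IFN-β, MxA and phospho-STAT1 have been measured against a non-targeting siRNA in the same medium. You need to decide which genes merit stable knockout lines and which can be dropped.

Drop nothing yet. Lysate can itself activate interferon signalling, even at 2.5%, so stimulated controls may mask real hits. Move cells into 10% fetal bovine serum (FBS) without heparin for two or three passages initially. Compare unstimulated FBS and lysate cultures at equal density, adding FBS plus heparin if you use heparin. Blot phospho-STAT1, and calculate IFN-β and MxA as 2^(−ΔΔCt) against FBS. Repeat the knockdowns in FBS once its baseline is low and stable and the cells respond to interferon. Evidence is limited, so keep lysate if both media are equally quiet and responsive.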